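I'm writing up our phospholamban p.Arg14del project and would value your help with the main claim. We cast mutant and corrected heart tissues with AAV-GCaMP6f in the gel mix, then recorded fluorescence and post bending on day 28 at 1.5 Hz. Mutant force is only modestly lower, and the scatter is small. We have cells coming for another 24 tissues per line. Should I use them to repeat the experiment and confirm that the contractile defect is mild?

Each of your force readings comes from a tissue that spent four weeks developing with an extra Ca²⁺ buffer inside its cells. That buffer, GCaMP6f, can ease Ca²⁺-driven stress in mutants while slightly weakening healthy tissue. A straight repeat would reproduce any such bias, which could hide half the deficit or more. The evidence comes from one patient background, so measure the effect in yours.

1. Divide each line's 24 tissues into eight untransduced, eight empty-vector and eight sensor tissues, matching viral doses. Repeat in independent batches.
2. Measure force at the same age, pacing rate and external Ca²⁺.
3. Calculate R = mean mutant force / mean control force per arm. Your main claim is the untransduced 1 − R.
4. Compare empty-vector with untransduced tissues for viral effects. Then calculate I = R(sensor) / R(empty vector), taking its interval from the genotype-by-vector interaction on log force, with batch included. Values above one indicate masking.
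5. Check absolute forces to see which genotype moved.

Meanwhile, describe your deficit as measured under GCaMP6f expression and possibly a substantial underestimate.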